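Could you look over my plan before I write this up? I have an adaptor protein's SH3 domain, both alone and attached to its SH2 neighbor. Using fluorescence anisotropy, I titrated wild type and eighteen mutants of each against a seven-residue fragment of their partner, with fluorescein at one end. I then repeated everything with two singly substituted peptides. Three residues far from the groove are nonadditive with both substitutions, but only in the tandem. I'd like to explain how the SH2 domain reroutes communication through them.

First find out whether those three couplings survive with a longer peptide. A coupling belongs to the entire complex, including the fragment and its fluorescein. Strong distal couplings can vanish when the ligand is extended, leaving the two constructs looking more alike, even if affinity hardly moves. Your two substitutions cannot exclude this, because they share the same truncation and dye.

1. Extend the peptide to about fifteen residues using the partner's own flanks, and order the same substitutions. Titrate both constructs. If protein is scarce, use wild type, your three candidates, and a few mutants with couplings near zero.

2. Check that you are comparing equivalent states. Anisotropy titrations average over bound conformations, so look at both lengths by stopped flow if you can. If you see two phases, calculate Kd = koff/kon from rates belonging to one conformation, and say which.

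3. Calculate each coupling as RT ln[(Kp × Kl)/(Kw × Kpl)], using the dissociation constants for the protein mutant (p), peptide mutant (l), wild-type pair (w), and double mutant (pl). State that negative values mean a greater than additive loss of binding.

4. For each residue and peptide, subtract the SH3 value from the tandem value. Repeat several whole cycles and add independent errors in quadrature. At 0.1 kcal/mol per coupling, differences under about 0.2–0.3 kcal/mol are unconvincing, and your titrations may be noisier.

5. Compare those differences between lengths. Any that persist support an SH2 effect across the ligands tested. Report any that disappear as specific to the short labeled complex.

6. Extension also moves the fluorescein. To separate dye from length, relocate it or measure unlabeled peptides of both lengths by competition. Do not assume that either map is the true one.

Evidence on this length dependence is narrow, so your couplings could shrink, grow, or hold. Write the mechanism once you know which.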